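A quick look at a stained hybrid fruit fly ovary can suggest that its youngest germ cells are gone when they are still there. The standard antibody binds the marker Vasa from Drosophila melanogaster but not from Drosophila simulans, and those cells may make only the simulans protein detectably. Older cells stain well, which makes the mistake persuasive.

Where two versions of a molecule coexist, success in detecting one says nothing about the other.

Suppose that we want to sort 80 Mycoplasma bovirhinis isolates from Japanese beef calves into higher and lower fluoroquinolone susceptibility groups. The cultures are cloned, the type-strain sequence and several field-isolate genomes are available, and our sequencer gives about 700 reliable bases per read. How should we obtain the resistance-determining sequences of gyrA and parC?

Primers, like antibodies, recognise a small patch of their target, and pass over relatives in which that patch differs. A type-strain parC pair would behave like the melanogaster antibody, with its clean product providing the same false comfort as the stained older cells. Mutations in another version would be missed, moving isolates wrongly into the more susceptible group.

Analogy cannot tell us whether another version exists, but in this species it is known to. Most Japanese isolates surveyed carry parC′, generally alongside parC, and the Ser80 substitution is frequently confined to it. The fly remedy, one reagent that sees both versions, transfers poorly, because two genes amplified together would give superimposed traces.

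Retrieve both homologs from the field genomes, and design three separate pairs, for gyrA, parC and parC′. Aim for 450–550 bp covering GyrA codons 70–90 and ParC codons 67–87, in Escherichia coli numbering, with primer 3′ ends where the homologs differ. Apply all three to every isolate. Assign it to the lower group if GyrA Ser83 and either homolog's Ser80 are substituted, and to the higher group only if all its homologs are wild type. Measure minimum inhibitory concentrations for other combinations.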